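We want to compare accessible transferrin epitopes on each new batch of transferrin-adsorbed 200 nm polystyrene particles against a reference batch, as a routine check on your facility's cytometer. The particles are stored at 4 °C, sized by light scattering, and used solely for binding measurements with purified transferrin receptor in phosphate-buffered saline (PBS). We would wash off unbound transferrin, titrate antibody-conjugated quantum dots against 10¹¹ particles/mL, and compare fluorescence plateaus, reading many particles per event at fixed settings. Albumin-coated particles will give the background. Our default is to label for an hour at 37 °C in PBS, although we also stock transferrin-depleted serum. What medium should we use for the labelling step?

I need the plateau to reflect the transferrin that the receptor will encounter, and these particles only ever meet purified receptor in PBS. A good batch should match the reference there. Could labelling in PBS make a poor batch match too?

It could if the particles were destined for serum, where other proteins might cover or displace the transferrin. They are not, so depleted serum would introduce a surface change that never occurs in use.

Next is the hour at 37 °C after cold storage. Some loosely held transferrin could come off, but washing removes most of that fraction, and protein bound to polystyrene through many contacts leaves very slowly without competing proteins. Serum would supply exactly those competitors.

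Serum might reduce nonspecific sticking of the dots. However, the adsorbed transferrin already coats the surface, and the albumin particles estimate sticking to a protein-coated bead. A badly undercoated batch could expose bare polystyrene, but serum would not be a clean remedy, since it could mask real epitopes while blocking those patches. Aggregated batches should show up in the light scattering.

Can the titration saturate? At 10¹¹ per mL, the particles are about 0.17 nM, so a few hundred dot-sized sites each gives tens of nanomolar, which is reachable. Crowding may limit the absolute count, but the aim is a comparison of equally sized particles with the same probe.

Finally, with many particles per event, fluorescence scales with particle concentration as well as epitopes per particle. Unequal recovery from washing could mimic or hide a batch difference in either medium, so the stated 10¹¹ per mL needs to refer to the washed suspensions.

Nothing here favours serum. I would label in PBS for an hour at 37 °C, as planned.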